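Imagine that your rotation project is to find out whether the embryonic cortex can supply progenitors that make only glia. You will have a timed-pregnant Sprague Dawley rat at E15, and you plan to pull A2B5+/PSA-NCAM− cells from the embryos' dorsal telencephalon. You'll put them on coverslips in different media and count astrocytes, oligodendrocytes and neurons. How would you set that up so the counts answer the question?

Some neurons in the embryonic rat dorsal telencephalon have A2B5 on their surface. That holds from E13 to E20, and it means a perfectly performed sort hands you neurons. Even at E15, your best age, expect about three cells in every four to stain for βIII-tubulin. Go straight to differentiation, find neurons on your coverslips, and you could conclude that your progenitors made them, when they were there from the start.

So after the magnetic sort comes the part I most want you to remember. Give the cells seven days in bFGF on fibronectin/laminin, and passage them twice. The medium is DMEM-F12 with Bottenstein–Sato additives, and the bFGF is at 10 ng/mL.

Why does that help? The neurons survive poorly in that medium. Use PDGF-AA in its place and you keep them. They also adhere less well to the coating, though that comes from handling the cultures rather than from an assay. And since neurons don't divide, overgrowth by progenitors may play a part.

On the seventh day, stain an aliquot. You should find A2B5, nestin and Sox2, and no detectable βIII-tubulin. If a few neurons hang on, your first thing to try is another passage.

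Now you can ask your question of these culture-selected cells. Replate them in bFGF for two days, then run three conditions side by side for six days. With 2% FBS, you're looking for GFAP+ astrocytes. With 1 ng/mL PDGF-AA, 49 nM T3 and 45 nM T4, you're looking for GalC+ oligodendrocytes. With 10 ng/mL NT-3 and 100 nM retinoic acid, you expect no neurons, while freshly isolated, unsorted cells in that medium should give you some.

So put differentiation on your calendar nine days after the sort, and order a second rat to provide that day's positive control.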